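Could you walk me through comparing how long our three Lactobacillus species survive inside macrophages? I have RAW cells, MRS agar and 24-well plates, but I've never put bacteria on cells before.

I'd use a gentamicin protection assay: let the macrophages take up the bacteria, kill those left outside, then lyse the cells at intervals and count colonies. First find the lowest gentamicin dose that kills all three species within an hour in your culture medium, testing around 100 µg/ml, since lactobacilli vary in susceptibility. Also check that they tolerate 0.1% Triton X-100, and work out CFU per OD600 for each.

The day before, seed 2 × 10^5 RAW cells per well in DMEM with 10% serum and no antibiotics. Use triplicate wells, one plate per time point, and spare wells for cell counts and uninfected controls. Grow the bacteria overnight in MRS broth at 37°C without shaking.

Wash the bacteria twice in PBS, resuspend in antibiotic-free medium and add about 10 per macrophage in 0.5 ml. Plate the inoculum to confirm the dose. Spin the plates at 300 × g for five minutes and incubate for an hour. Wash three times with warm PBS, pipetting gently down the wall, then add your gentamicin dose for an hour. Harvest your baseline plate now, wash the rest three times and switch them to antibiotic-free medium. Macrophages take up gentamicin, so even a low dose left on can make the most sensitive species look like the poorest survivor.

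Sample at 2 (baseline), 4, 8 and 24 hours after infection. Wash three times, lyse in 0.5 ml of 0.1% Triton for five to ten minutes, and pipette vigorously. Cold sterile water works if a species dislikes Triton. Make tenfold dilutions in PBS and spot 10 µl in triplicate, from neat to 1:10,000, on well-dried MRS agar. Spread 100 µl neat at late times too. Incubate for 48 hours at 37°C, ideally anaerobically.

Also plate the medium after washing off the drug and before each later harvest. It should hold few CFU per well compared with the lysate. If bacteria regrow, improve the kill and washes, change the medium periodically or finish earlier. If you still need maintenance gentamicin, use the lowest effective dose alongside drug-free wells.

Express survival as a percentage of each species' own baseline, since uptake will differ, and repeat on three separate days. Check the monolayers before each harvest, because lost macrophages look like bacterial killing. A pilot with one species at 2 and 24 hours is an easy way to learn the handling.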